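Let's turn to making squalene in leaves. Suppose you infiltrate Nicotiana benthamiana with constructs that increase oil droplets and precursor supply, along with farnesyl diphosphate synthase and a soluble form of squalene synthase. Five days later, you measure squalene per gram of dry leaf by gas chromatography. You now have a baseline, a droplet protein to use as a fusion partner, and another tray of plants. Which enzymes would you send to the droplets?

Many of you will say both, so that one feeds the other. But a droplet has only so much surface, and its anchored proteins seem to compete. Your second fusion may push off the one doing the most good.

So begin with one fusion per infiltration. Ask whose substrate likes oil most, allowing for its charge in the cytosol. Here, start with squalene synthase, then try the upstream enzyme separately. If you have anchors that set orientation, treat that as another variable. Facing inward can help with oily substrates, but these diphosphates are charged, so favor facing the cytosol. Check location under the microscope and orientation by protease protection.

Only if both fusions help should you pair them. And what goes next to that pair on the leaf? Your best single fusion does, along with the unanchored control. Blot too, because a protein that dwindles when its partner arrives suggests competition.

This reasoning comes from a couple of yeast pathways, and findings elsewhere are mixed. In leaves, a pair may match or slightly beat a single fusion. Let your own comparison decide.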